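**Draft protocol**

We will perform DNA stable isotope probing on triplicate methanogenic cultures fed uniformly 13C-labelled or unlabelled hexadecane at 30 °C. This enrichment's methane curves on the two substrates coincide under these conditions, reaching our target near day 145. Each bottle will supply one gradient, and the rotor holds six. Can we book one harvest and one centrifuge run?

**Comments**

A common date can make a slower treatment look inactive, much as leaves harvested when a fluorescent marker peaks seem unable to make a slowly accumulating bioplastic. Methanogenic cultures can lag by many weeks on fully labelled hexadecane, leaving too little heavy DNA when the controls are ready.

That requires the treatments to progress at different speeds. Your own curves coincide, so matching dates also matches conversion, and you can keep same-day replication.

1. Harvest all six bottles on day 145, recording methane as usual.
2. Extract the DNA and spin the six gradients together.
3. Compare heavy fractions between the labelled and unlabelled triplicates.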